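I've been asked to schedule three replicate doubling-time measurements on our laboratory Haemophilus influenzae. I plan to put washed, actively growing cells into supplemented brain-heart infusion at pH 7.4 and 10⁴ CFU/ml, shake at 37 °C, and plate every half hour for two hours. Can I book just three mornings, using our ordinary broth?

The liquid never gets changed, so I should think about whether the cells' output could alter it. In overnight cultures this matters: starting at pH 9.0 gives around four times the 18-hour live count of pH 7.5, probably by countering accumulated acid. If that applied, I'd need extra days to choose a pH.

But souring broth takes many cells and time. Even doubling every half hour, mine will reach only about 1.6 × 10⁵ per ml, thousands of times below overnight density. They can't make enough acid to matter before I finish. I'll keep pH 7.4 and book the three mornings, with an independent culture for each.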